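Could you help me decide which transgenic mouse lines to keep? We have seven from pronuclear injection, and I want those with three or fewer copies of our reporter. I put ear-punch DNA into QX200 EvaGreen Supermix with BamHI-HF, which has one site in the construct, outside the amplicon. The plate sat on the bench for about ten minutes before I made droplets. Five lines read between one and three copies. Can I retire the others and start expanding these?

Choosing now could leave you breeding high-copy lines, because an intact tandem array counts as one molecule. BamHI-HF may barely cut in this mix at room temperature.

Keep every line for now. Prepare 22 µL reactions containing 1× supermix, 5.5 U of enzyme and about 140 ng of DNA. Hold them for 15 minutes at room temperature or 37 °C, then run a gel alongside uncut DNA and a digest in the enzyme's own buffer. Repeat your counts using the condition matching that digest, probably 37 °C. Select lines once counts agree with predigested aliquots, since a smear cannot prove that every copy separated.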